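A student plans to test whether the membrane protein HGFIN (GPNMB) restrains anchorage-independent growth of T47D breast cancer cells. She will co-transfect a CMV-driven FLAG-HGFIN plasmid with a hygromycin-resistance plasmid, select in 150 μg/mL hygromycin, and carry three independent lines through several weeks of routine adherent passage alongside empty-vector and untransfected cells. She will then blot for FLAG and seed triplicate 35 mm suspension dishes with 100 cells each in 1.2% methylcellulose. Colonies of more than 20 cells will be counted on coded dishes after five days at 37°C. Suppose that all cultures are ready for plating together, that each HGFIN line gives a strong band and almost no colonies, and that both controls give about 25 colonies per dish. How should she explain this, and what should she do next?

If her interpretation later proved wrong, the first place I would look is whether HGFIN simply kills the cells, since neither the blot nor the empty vector tests that. But these lines have survived selection and weeks of passage, still express the protein strongly, and were ready alongside the controls. Toxicity severe enough to eliminate nearly all colonies should have caused failing cultures or loss of expression. It is an unlikely explanation, and three independent lines also argue against an integration accident.

The less visible step is the size cutoff. Exceeding 20 cells in five days requires a doubling about every 27 hours, which is fast for T47D, especially in suspension. Some control colonies may therefore have started as doublets or small clumps, and many may only just qualify. Slower growth in suspension could then turn 25 colonies into almost none without stopping division. That could well exaggerate the size of the effect. For clumping to create it entirely, all three HGFIN lines would have to disperse consistently better than both controls. That is possible for a membrane protein, but less likely than a growth difference, and easy to check.

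She should read the result as evidence that HGFIN overexpression restrains anchorage-independent colony growth in T47D, without yet claiming a complete block. Next, she should repeat the assay with verified single cells, inspect the dishes just after plating, and record colony sizes through two to three weeks. Parallel adherent growth and low-density cloning assays will show how specific the effect is to suspension. Viability and proliferation measurements in suspended cells can then distinguish arrest from death on detachment, and knockdown would test whether endogenous HGFIN has the same role.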